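An eight-millimetre smoothing filter averages fewer brain-image voxels when it is confined to the cortex than when it spreads freely. If the accuracy score penalises smoothing, the confined filter can win just by doing less, and its anatomical design gets the praise.

Fluorescent tests of gene silencing can also misplace credit. An RNA hairpin aimed near the fluorescent gene can outscore one aimed far along the attached target, possibly because distant cuts let translation continue. In each test, the contestants differ in a side property that moves the score.

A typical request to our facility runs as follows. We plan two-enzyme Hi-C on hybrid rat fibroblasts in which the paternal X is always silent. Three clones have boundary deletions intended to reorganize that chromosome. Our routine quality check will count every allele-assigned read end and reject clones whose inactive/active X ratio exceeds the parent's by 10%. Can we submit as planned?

This check compares differently organized material with a signal that may depend on organization, which risks mistaking arrangement for quantity. Folding would stand where smoothing strength or target position stood. In mouse DNase Hi-C, cis pairs, those within one chromosome, overcount the inactive X, probably for this reason. We can only suspect it in your system, but you might reject the very clones whose edits worked.

We ask you to base the check on trans pairs, those between chromosomes, since a parental baseline cannot remove inflation that grows after editing. Exclude X-homolog pairs, assign ends separately, and normalize to balanced autosomes. Compare this with the cis result, where an artifact should show as an extra excess. Send genomic DNA too, so that we can verify the method for your protocol.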